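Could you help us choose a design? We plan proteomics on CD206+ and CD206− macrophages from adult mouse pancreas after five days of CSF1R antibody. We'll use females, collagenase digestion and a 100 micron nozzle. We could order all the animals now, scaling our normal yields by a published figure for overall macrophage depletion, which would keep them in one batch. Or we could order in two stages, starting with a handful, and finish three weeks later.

Your first option lets a figure for the whole stand for each of its parts. Such a figure is weighted towards the most numerous cells, and a smaller population can do far better or worse without moving it much. Even a shared need for a receptor during development doesn't mean that mature cells will be lost at the same rate when it is blocked.

If one of your pancreatic subsets falls further than the average, its samples will be too small, and you will learn that after using the entire cohort. I can't say that this will happen in pancreas. My suspicion comes from the adult submandibular gland, where short blockade markedly depletes CD11c+CD206− macrophages, but CD206+ cells fare anywhere from fairly well to very badly, depending on the lab. The reasons haven't been tested, so you can borrow neither equal loss nor sparing.

Order in two stages, and cost the project for now as though 80–95% of both subsets will go. Give the first handful your actual regimen or isotype, and obtain absolute counts of each subset per pancreas. Stain sections for IBA1 and CD206 to separate depletion from poor release. Then, for each subset, multiply the cells required by 1.5 and divide by its treated yield per mouse. Round up, and use the larger answer as the mice per replicate in your second order.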